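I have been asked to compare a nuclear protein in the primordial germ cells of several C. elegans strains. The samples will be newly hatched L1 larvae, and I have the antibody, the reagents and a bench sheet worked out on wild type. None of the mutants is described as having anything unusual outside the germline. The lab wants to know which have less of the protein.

I cannot reuse the wild-type pronase time. Even without known cuticle defects, some strains open in 7 minutes and others need 15–30. One shared time could leave slow strains sealed and falsely negative, or disintegrate fast ones.

After SDS-DTT and washing, I will add pronase and inspect 1–2 µL from every tube every few minutes. As soon as fragments and dustlike single cells increase, I will stop that tube with serum-containing L-15 and note the time. Anything still intact at 30 minutes that fails to stain goes down as a technical failure.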